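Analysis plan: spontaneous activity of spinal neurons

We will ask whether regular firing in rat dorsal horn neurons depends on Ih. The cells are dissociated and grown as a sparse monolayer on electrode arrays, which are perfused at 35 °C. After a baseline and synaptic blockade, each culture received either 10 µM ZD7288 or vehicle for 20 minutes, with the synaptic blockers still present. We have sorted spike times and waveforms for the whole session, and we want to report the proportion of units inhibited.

The usual approach is to read firing after 10–20 minutes of drug, which underestimates the effect if block is still developing. That is a real danger in thick adult spinal slices at room temperature, where 10 µM ZD7288 can need 70–90 minutes, probably in part because it reaches deep cells slowly. Our neurons lie in a warm monolayer in direct contact with the bath. There is no overlying tissue to cross, so we will use the ordinary window.

For each unit, we will divide the rate during minutes 15–20 of exposure by the rate during the last five minutes in synaptic blockers alone. A ratio of 0.2 or less will count as inhibition. The main analysis will cover regular units, whose interval standard deviation divided by the mean is below 0.5.

Vehicle cultures will be scored identically to estimate rundown, and waveforms will be inspected for lost units. Inhibition beyond that seen in vehicle will be reported as support for Ih dependence, with the qualification that ZD7288 is not perfectly selective.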